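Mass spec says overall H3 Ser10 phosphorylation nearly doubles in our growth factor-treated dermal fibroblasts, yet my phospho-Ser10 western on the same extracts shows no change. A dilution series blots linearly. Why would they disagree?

The likeliest explanation is that your antibody misses the form of H3 that increases. In fibroblasts, growth factor-induced Ser10 phosphorylation can occur mainly on tails dimethylated at Lys9, which many phospho-Ser10 antibodies cannot bind. Acetylation at Lys9 or Lys14 blocks some too. Mass spec can count all these forms, while your western may mostly report an unchanged pool from mitotic cells. Using the same extracts and getting a linear dilution series largely rules out sample preparation and saturation.

Which form rises may differ between cells and stimuli, so check the data you already have. In a typical propionylation workflow, Lys9, Ser10 and Lys14 fall on the same peptide, residues 9 to 17. Ask for its phosphorylated forms to be broken down by acetylation and methylation state.

- If the increase is mainly in Lys9-dimethylated or acetylated forms, epitope masking is very likely. Reblot with an antibody against the matching dual mark, such as K9me2/S10ph or S10ph/K14ac, or one shown to tolerate that neighbor. Run your current antibody alongside and report each separately.

- If all forms rise similarly, check the mass spec calculation. Phosphorylated signal should be divided by all forms of that peptide, or corrected for input H3 if you enriched phosphopeptides. Confirm that the fragments distinguish Ser10 from Thr11 and that no coeluting peak inflates the result.

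- If the mass spec holds up and neighboring marks don't explain it, your band may include constant signal from unmodified H3, which would also dilute linearly. Treat a duplicate membrane strip with lambda phosphatase. A band that survives complete treatment means you need a more specific antibody.

To confirm masking directly, dot blot serial dilutions of unmodified, K9me2, S10ph, K9me2/S10ph, K9ac/S10ph and S10ph/K14ac peptides. Test any dual-mark antibody too, as it should bind only its target. Ask the supplier for peptide array data first, since that may save you buying them.

For the next western, run at least three biological replicates normalized to total H3, because a change under twofold is easily lost in blot variation. If no antibody tracks it, I'd trust the verified mass spec result and use a targeted assay such as parallel reaction monitoring.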